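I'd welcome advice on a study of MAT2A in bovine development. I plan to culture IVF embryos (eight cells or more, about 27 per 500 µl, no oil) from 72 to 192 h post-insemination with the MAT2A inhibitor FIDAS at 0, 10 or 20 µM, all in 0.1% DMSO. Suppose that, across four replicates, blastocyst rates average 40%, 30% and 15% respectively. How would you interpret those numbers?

Four replicates give about 108 embryos per treatment, so these rates correspond to roughly 43, 32 and 16 blastocysts. Binomial uncertainty is about 3 to 5 percentage points per group. The fall from 40% to 15% is therefore convincing if the replicates broadly agree, whereas the 10 µM result mainly supports the trend. A control rate of 40% is credible for embryos selected at eight cells or more.

Culture without oil raises the possibility that evaporation concentrates the medium over five days. However, 500 µl in a well-humidified incubator should lose only a modest fraction of its volume, and all groups share that loss, just as they share the DMSO. Neither would readily create a graded response. Omitting oil also removes a sink for this lipophilic inhibitor.

Slower development could resemble arrest at a single endpoint. By 192 hours, though, most competent bovine embryos have cavitated, so delay would probably need to approach a day or more to explain the whole difference. That would itself be impaired development.

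The more substantial limit is specificity. At 10 to 20 µM, FIDAS could affect other targets, and general toxicity also increases with dose. MAT2A inhibition is a plausible explanation, since the enzyme supplies S-adenosylmethionine for methylation and polyamine synthesis, but blastocyst counts cannot separate these causes.

The numbers would show that FIDAS reduces blastocyst formation in a dose-dependent way, by about a quarter at 10 µM and about 60% at 20 µM. This supports, without proving, a requirement for MAT2A activity between the eight-cell and blastocyst stages. A fall in S-adenosylmethionine, together with the same phenotype from knockdown or an unrelated inhibitor, would make that attribution much firmer.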